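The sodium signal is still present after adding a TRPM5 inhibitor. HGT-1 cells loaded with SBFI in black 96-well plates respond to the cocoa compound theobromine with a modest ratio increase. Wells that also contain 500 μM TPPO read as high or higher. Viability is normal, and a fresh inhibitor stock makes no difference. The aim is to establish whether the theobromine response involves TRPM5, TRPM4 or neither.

The likely cause is TPPO itself. At this dose it raises the HGT-1 signal roughly as much as 3 mM caffeine and about doubles caffeine's apparent effect, although TRPM5 knockdown eliminates most of the caffeine response. Viability tests miss this. Changing drugs is unlikely to help, since nicotine reduces resting sodium and 9-phenanthrol interferes with SBFI's spectrum.

The remedy is to test each channel by knockdown.

1. Silence TRPM5 and TRPM4 individually, with mock and non-targeting controls, and verify by qPCR.
2. Expose each group to vehicle and theobromine, using six wells each in at least four independent experiments.
3. At 30 minutes, take response as R(theobromine)/R(vehicle) − 1, where R is the 340/380 nm ratio.
4. Compute 1 − response(knockdown)/response(control). Reproducibly positive values support involvement.
5. Confirm that sodium-free buffer prevents the rise.

Lower TPPO doses may behave differently, so titrate it alone. If one leaves baseline unchanged, compare combination minus TPPO with theobromine minus vehicle. Otherwise rely on silencing, because subtraction may leave inhibition hidden.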